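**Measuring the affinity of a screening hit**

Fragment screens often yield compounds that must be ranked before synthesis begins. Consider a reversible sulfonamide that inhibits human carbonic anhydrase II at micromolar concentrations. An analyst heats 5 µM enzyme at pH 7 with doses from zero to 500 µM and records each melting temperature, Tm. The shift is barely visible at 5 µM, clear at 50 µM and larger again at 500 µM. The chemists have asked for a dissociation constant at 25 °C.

The shape of a titration determines how much of it to fit. With reversible picomolar ligands, Tm sometimes jumps at one ligand per protein and goes no higher, perhaps because dissociation cannot keep pace with heating. Including that plateau exaggerates Kd, so the model is anchored at the first saturated point and checked at another pH.

This fragment binds far more weakly, and its shift is still growing at a hundred equivalents. That is ordinary equilibrium behavior, and the whole curve should be fitted.

1. Express temperatures in kelvin and concentrations in molar units. Take T₀ from the ligand-free wells and establish the active protein concentration, Pt.

2. Obtain the unfolding enthalpy, ΔHu, and heat capacity change, ΔCp, for this buffer, along with the binding enthalpy, ΔHb. Keep all three fixed.

3. Describe the stability of the free protein, with R as the gas constant:

   ΔGu = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

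   Ku(T) = exp(−ΔGu/RT)

4. Choose a trial dissociation constant at Tr = 298.15 K and let it vary with temperature:

   Kd(T) = Kd(Tr) exp[(ΔHb/R)(1/T − 1/Tr)]

5. For every total ligand concentration, Lt, solve numerically for the predicted Tm:

   Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

6. Adjust Kd(Tr) to minimize the squared differences between predicted and observed Tm across all doses.

7. Check that the residuals show no trend with concentration. Report Kd with its pH and temperature, allowing about twofold uncertainty when ranking it against other hits.

Keeping the high doses matters most here, since their shifts stand well above the noise. An estimate based on the one-equivalent well would rest on a barely measurable change and discard the most informative data.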